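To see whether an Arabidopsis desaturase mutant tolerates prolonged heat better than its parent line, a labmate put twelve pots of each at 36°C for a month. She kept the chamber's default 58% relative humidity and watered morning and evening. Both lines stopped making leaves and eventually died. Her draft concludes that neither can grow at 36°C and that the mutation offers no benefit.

Repeat the experiment with at least 80% relative humidity from transfer to harvest, confirmed by a logger beside the plants in the hot chamber. Wild-type Arabidopsis can keep growing leaves at 36°C in moist air, although it will be sterile. At 58%, water loss probably outran uptake despite the watering, which could kill both lines and hide any advantage. Neither conclusion is supported yet. Since the threshold is only loosely established, begin with a few pots at each humidity at 36°C, and give the humidity in the revised draft.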